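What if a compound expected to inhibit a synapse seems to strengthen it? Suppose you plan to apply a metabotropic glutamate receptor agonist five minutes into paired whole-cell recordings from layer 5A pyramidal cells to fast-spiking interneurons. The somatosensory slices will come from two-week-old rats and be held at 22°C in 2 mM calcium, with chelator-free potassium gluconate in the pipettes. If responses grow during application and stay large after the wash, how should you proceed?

Move the application later, and run vehicle pairs on the same schedule. From the moment you break into the pyramidal cell, evoke two spikes at 10 Hz every 7–10 seconds for 30 minutes. Then gather 50–100 baseline sweeps, and add the agonist only if they show no trend. Exclude recordings whose access resistance shifts by over 15%.

At this connection in rat somatosensory slices, responses grow to almost twice their starting size in 20–30 minutes without any compound, then level off. The recorded pyramidal cell releases more transmitter, so failures become less frequent and the second response shrinks relative to the first. Against a five-minute baseline, this growth can outweigh real inhibition and resemble a lasting drug enhancement. To see it on your rig, follow about five untreated pairs for 50 minutes and plot response size.

The plateau gives you a steady but altered synapse, so report the first ten minutes separately as its initial state. Calculate the agonist's effect from the plateau baseline, and compare it with vehicle at the same elapsed time.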